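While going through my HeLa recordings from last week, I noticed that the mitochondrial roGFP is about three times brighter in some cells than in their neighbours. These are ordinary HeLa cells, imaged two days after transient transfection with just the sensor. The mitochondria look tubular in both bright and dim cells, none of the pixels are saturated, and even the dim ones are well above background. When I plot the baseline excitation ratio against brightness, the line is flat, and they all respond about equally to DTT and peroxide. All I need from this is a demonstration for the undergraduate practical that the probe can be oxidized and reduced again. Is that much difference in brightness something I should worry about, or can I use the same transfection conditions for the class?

There's nothing to worry about, and you can use the same conditions for the class. A threefold spread is normal after transient transfection because cells take up different amounts of plasmid. The excitation ratio cancels out the amount of probe, and your flat plot and matching responses show that it's doing so.

For the practical, keep last week's doses and imaging settings. Have the students record a baseline, add peroxide until the ratio levels off, wash, and then add DTT. Make both solutions fresh that day, and remind the students to subtract background and avoid saturated pixels. Ask them to measure one bright cell and one dim one, which will show them nicely why we use a ratio.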